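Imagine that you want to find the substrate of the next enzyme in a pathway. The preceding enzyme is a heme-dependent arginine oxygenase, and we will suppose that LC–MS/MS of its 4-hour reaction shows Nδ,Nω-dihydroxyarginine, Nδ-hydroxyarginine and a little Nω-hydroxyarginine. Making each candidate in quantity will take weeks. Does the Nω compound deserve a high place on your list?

First, reanalyze sealed, protein-free aliquots after zero hours, four hours and a week at room temperature, using an internal standard and following each isomer by its fragments. Your peak list alone can mislead you, because dihydroxyarginine disappears within that week while the monohydroxy signal grows.

If Nω rises fast enough over four hours, as dihydroxyarginine falls, to explain its fresh level, it most likely comes from breakdown, so move it down your list. If it does not, examine early reaction times, and keep it among your priorities if it forms directly.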